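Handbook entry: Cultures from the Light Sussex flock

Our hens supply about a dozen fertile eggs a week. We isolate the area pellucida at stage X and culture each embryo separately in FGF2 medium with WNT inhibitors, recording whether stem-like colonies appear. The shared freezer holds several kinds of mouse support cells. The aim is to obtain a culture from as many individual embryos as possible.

Most people reach for primary mouse embryonic fibroblasts, but expect to lose roughly nine embryos in ten to differentiation that way.

1. Plate inactivated STO fibroblasts a day ahead, because they let most embryos form colonies. This choice matters most.
2. Add both IWR-1 and XAV-939, which together improve success on STO but cannot rescue primary feeders.
3. Hold FGF2 at 4 ng/mL, since high doses impair passaging.
4. Test each feeder batch on spare eggs, as the evidence across breeds is thin.
5. Use cultures promptly, because they last only several passages.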